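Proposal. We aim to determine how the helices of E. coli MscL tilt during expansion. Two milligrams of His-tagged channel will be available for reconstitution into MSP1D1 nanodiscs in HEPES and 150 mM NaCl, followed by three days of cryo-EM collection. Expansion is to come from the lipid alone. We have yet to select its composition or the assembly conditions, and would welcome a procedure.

Review. The open decision concerns how a membrane will behave once it is cut down to a few rings of molecules inside a belt. Most intuition comes from vesicles, whose area follows from their lipid content. When area is imposed instead, packing may depend as much on assembly as on chain length.

With MSP1D1 imposing the area, the natural choice of a short lipid near its melting point would probably use your three days on closed channels, which is what DMPC gives. DOPC is no better. The lipid that works could not have been deduced from thickness: long, saturated DSPC shortens the membrane-spanning region by about a third. Lipid depletion and the resulting tension offer a plausible but unproven explanation.

I recommend DSPC, with a DOPC control. Dissolve each in 20 mM cholate and 0.05% DDM, and combine channel, untagged scaffold and lipid near 1:1:80. Incubate for 40 minutes at room temperature, add adsorbent beads overnight at 4 °C, and recover by nickel affinity. Although DSPC melts near 55 °C, resist heating or adding lipid to improve yield, as either might reduce expansion. Make microscope time conditional on DEER showing a repeatable shift from closed distances relative to the control. Then collect generously and begin classification without symmetry, aiming to place helices at around 7 Å.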